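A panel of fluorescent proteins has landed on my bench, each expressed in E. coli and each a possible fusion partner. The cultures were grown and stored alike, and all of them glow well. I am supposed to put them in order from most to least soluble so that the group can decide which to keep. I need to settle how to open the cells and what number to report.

Brightness doesn't rule out aggregation, and sonicating could push aggregates into the supernatant, flattering the worst candidates. So I'll lyse with mild detergent alone, using 4 mL of B-PER per gram and 15 minutes of rocking. Then I'll centrifuge for 10 minutes above 20,000 × g and resuspend each pellet to its supernatant's volume. My number is extraction efficiency, the supernatant fluorescence divided by that of both fractions, after background subtraction. A soluble control should extract well. Since reports from other labs conflict, I'll also compare both lysis methods on a few divided cultures.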